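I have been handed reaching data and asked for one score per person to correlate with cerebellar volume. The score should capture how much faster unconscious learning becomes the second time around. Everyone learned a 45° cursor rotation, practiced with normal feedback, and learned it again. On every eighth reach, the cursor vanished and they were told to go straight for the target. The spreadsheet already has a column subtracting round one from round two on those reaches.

That column worries me. People recall their strategy early in relearning and sometimes fail to drop it on cue, so I could be correlating anatomy with leftover aiming. I need hand angle minus reported aim in both rounds, backed by closing no-feedback blocks. If nobody collected reports, I will request new sessions with them, or with a fixed-path cursor that participants ignore. Even then, washout feedback suppresses later adaptation. Before interpreting negative scores, I need a first-exposure control given equal normal-feedback practice. The correlation has to wait.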